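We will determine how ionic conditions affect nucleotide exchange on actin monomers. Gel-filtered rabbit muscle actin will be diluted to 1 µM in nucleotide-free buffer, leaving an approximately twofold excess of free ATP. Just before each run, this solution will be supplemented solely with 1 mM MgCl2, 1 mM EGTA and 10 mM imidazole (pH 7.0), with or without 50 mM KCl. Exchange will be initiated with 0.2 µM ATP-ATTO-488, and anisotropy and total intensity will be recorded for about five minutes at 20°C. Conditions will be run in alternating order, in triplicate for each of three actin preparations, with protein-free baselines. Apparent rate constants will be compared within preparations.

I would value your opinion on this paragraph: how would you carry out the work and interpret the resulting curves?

KCl could change more than exchange, because it promotes polymerisation, which raises anisotropy and traps nucleotide. Although 1 µM exceeds the critical concentration, spontaneous nucleation is very slow at this level, and gel filtration removes seeds. Distortion would require a substantial polymer fraction within five minutes, which is unlikely.

Magnesium and EGTA also convert calcium-actin to magnesium-actin, which may overlap the start of recording. Both arms undergo this conversion, and a fixed preincubation of about three minutes should largely remove any difference between them.

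Protein-free baselines cannot reveal salt effects on the bound dye's brightness. Those would have to be large to alter the comparison, and the total intensity record permits detection and correction.

The design is sound. Each aliquot should be supplemented freshly, with identical timing and ATP carry-over, and read immediately after analogue addition. Anisotropy should rise towards a plateau and can be fitted with an exponential with free amplitude, extending the recording if the plateau is poorly defined. The rate is an apparent exchange constant governed mainly by nucleotide dissociation, while the plateau reflects competition with unlabelled ATP. A consistent within-preparation rate difference can be attributed to the effect of KCl on monomer exchange.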